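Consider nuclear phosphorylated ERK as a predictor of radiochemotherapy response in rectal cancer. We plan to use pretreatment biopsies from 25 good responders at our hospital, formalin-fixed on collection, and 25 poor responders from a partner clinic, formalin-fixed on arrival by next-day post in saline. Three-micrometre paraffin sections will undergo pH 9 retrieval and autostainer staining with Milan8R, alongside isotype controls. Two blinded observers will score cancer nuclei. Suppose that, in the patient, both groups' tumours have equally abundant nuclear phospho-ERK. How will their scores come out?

The detail that matters is the day that the partner clinic's biopsies spend unfixed in saline. ERK phosphorylation turns over within minutes, and once excised tissue runs short of ATP, phosphatases keep working while the kinases fail. Substantial signal can be lost within an hour or two, so we should expect heavy loss after overnight transit, whereas our own small biopsies begin fixing immediately.

If the delay were brief, or spread evenly across both groups, we might tolerate it. Here it is long and applies to every poor responder and no good responder. Retrieval at pH 9 can unmask a cross-linked epitope but cannot replace a lost phosphate. The autostainer, isotype controls and blinding will only ensure that we faithfully record a difference already present in the blocks.

We should therefore expect the poor responders to score markedly lower, with weaker staining and fewer positive nuclei, and many may be negative. Despite equal levels in the patients, high nuclear phospho-ERK will appear to predict a good response. Weak staining in stromal and endothelial cells of the posted samples would point to the cause, but we could not adjust for it statistically, because handling and response coincide completely.

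Before testing the marker, we need the clinic to place biopsies straight into formalin with a matched fixation time, or we must draw both response groups from promptly fixed material, ideally at each site.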